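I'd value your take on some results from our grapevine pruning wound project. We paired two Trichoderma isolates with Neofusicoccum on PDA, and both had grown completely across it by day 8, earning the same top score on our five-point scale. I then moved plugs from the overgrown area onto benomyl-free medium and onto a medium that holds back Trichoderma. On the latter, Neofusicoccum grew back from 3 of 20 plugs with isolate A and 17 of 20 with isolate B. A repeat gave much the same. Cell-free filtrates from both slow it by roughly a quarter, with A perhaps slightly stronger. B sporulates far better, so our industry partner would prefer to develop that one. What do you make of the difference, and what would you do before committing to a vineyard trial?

A appears to kill Neofusicoccum, whereas B mostly grows over it and leaves it alive. Survival of 15% against 85%, repeated, is a substantial difference that your overgrowth scale cannot see. The similar filtrates point towards contact-dependent mycoparasitism, although compounds induced only by the pathogen could also contribute. A is my lead candidate, but I would keep both, since wound protection also depends on colonising the wood first.

First, repeat the recovery with several Neofusicoccum isolates, treating plates as replicates. Hold negative plugs for two weeks and check that A isn't growing on the selective medium, where it could mask survivors. A might also colonise more densely or deeply under the same surface cover. If you want to test that, harvest the whole Neofusicoccum colony down to the agar and compare Trichoderma DNA copies by absolute qPCR with specific primers, though this won't show killing or wound protection.

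Then let a detached cane or potted vine assay decide. Treat fresh wounds with each isolate at equal viable doses, around 10^6 to 10^7 conidia per ml, and challenge with about 1,000 pathogen conidia one or seven days later. Use about 20 canes per treatment, with pathogen-only, uninoculated and registered protectant controls. After four to eight weeks, measure lesions and reisolate both fungi at several depths. Include a run at pruning-season temperatures, as cold could reverse the ranking.

Meanwhile, ask your partner to try A on grain or bran, because sporulation on PDA may not predict production yield. If B protects wood equally well, develop B. If A is clearly better, it justifies the extra production work.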